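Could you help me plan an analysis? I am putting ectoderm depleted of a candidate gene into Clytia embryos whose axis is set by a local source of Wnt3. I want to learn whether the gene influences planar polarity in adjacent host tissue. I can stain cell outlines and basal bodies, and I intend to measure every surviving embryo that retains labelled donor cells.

A living graft that has not fully merged with its host can behave as an aboral pole, redirecting faraway cells even when your gene is untouched. Including every survivor could therefore give you a false positive.

Make a generous series of matched control grafts, and image everything unsquashed and deeply enough for side views. Before opening the basal body channel, compare actin with unoperated ectoderm. Mark grafts that stand proud, form rosettes or have smooth collars of elongated cells. Report their frequency by treatment, and base your conclusion on the remainder.

Next, take atan2(Δy, Δx) from apical centroid to basal body, classing offsets below 1 µm as unpolarised. Summarise each embryo's graft and its oral, lateral and aboral neighbours with circular means and spreads. Cells pointing outwards all round suggest the artefact, while aboral reversal with normal oral and lateral neighbours resembles core polarity loss. Keep grafts well away from Wnt3, which can hide that reversal.

These signatures have limited support, so verify any effect in flat tissue by injecting morpholino and tracer into one blastomere at about 16 cells.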